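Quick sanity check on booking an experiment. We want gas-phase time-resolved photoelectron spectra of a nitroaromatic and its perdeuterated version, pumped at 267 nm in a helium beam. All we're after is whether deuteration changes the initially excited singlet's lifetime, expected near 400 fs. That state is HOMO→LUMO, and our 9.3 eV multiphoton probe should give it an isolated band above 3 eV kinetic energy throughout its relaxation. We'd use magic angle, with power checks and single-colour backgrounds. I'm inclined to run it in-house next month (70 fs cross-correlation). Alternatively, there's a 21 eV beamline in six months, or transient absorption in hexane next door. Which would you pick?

With a lifetime near 400 fs and a 70 fs cross-correlation, you have several instrument widths of decay to fit, so time resolution is adequate. What matters is whether swapping isotopologues changes anything besides the lifetime that could alter the fitted decay.

Deuteration shifts zero-point energies and vibrational overlaps, so the two photoelectron bands may differ a little in shape and move at different speeds. That would be dangerous if the probe barely reached the cation, because a relaxing molecule could slip out of the ionization window while still in the singlet, and you would mistake nuclear motion for population loss. But you expect the band to stay above 3 eV throughout, a margin far larger than any isotope shift. Removing the LUMO electron from a HOMO→LUMO state also leads directly to the ground-state cation, so ionization should remain favourable. Since the band is isolated, you can integrate across it without picking up triplet signal.

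A multiphoton probe could encounter intermediate resonances that weight the two molecules differently. Their electronic states are the same, though, and femtosecond pulses are spectrally broad, so I would expect mainly a change in amplitude, which leaves the lifetime alone. The same goes for a difference in beam density. The heavier molecule rotates more slowly, but magic angle removes that contribution, while your power checks and single-colour backgrounds cover multiphoton pumping and signal from either beam alone.

The 21 eV beamline would let you follow the population into lower states and products that your probe might miss. That would be valuable for working out the whole pathway, but you only need the disappearance of a state you should already see well, so the six months buys little. Hexane is convenient, but solvation can shift the singlet relative to nearby triplets, and nitroaromatic lifetimes can be very sensitive to those gaps. An isotope effect measured there need not be the gas-phase one.

I would book the in-house experiment next month and run it as you have described.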